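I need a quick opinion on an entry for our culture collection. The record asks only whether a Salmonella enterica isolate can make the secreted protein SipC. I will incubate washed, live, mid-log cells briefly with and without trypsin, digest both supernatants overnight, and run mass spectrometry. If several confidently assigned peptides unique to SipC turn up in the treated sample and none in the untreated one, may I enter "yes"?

Yes. That pattern causes trouble when it is used to say where a protein sits. In live Salmonella enterica, secreted proteins, including Sip proteins in some strains, appear after brief trypsin treatment yet go undetected in digested controls, so subtracting the control cannot establish surface location.

Your record asks only whether the isolate can make SipC. However the protein reached the treated supernatant, the cells had to synthesise it, and its absence from the other sample does not undo that. With those peptides in hand, enter "yes" and complete the record.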